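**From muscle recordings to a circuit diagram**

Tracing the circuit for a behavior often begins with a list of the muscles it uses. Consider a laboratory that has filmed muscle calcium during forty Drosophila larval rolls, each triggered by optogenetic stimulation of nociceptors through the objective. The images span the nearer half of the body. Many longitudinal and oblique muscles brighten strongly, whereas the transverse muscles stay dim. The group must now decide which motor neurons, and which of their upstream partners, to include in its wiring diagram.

Most investigators would begin by keeping the motor neurons of bright muscles and dropping the rest. That choice assumes the movies cover the whole activity cycle. However, larvae roll toward the side receiving nociceptive input. With stimulation through the objective, about 80% of rolls show the facing muscles contracting into the C-bend, and the relaxing side is seldom seen. Transverse muscles can look silent in contracting views yet brighten near the stretched side in relaxing ones. Dropping them could remove a whole branch of the circuit.

Build the list as follows.

1. **Count the views.** Classify every roll as contracting or relaxing before exclusions. Note direction separately, since balanced directions can conceal unbalanced phases.
2. **Fill the gap.** Activate the downstream Goro command neurons, which can produce both views, or allow about six nociceptor-evoked rolls per relaxing recording. Acquire at about 60 frames per second.
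3. **Align each class separately.** Use phase = (t − t0)/T, with t0 marking the centering of a middle segment's ventral midline and T the time to its next centering.
4. **Identify active muscles.** Require brightening together with shortening, and verify in a few tracked muscles that ΔF/F climbs toward the bend. Treat brightening alone as unresolved.
5. **Assign timing.** Take onsets from contracting views alone. Disappearance into the bend does not establish that activity has stopped.
6. **Check the pattern.** Segmental homologs should activate almost together. The wave should run ventral to dorsal on one flank and dorsal to ventral on the other, and it should mirror when direction reverses.
7. **Select the neurons.** Include those supplying active muscles. Retain the others as candidates until both phases are adequately sampled, labeling their muscles as undetected in the visible phase.

The expected proportion rests on limited evidence from second instars, and its attribution to a light gradient is hypothetical. The laboratory's own counts should therefore determine how much further recording is needed.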